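Three fluorescent cargoes that all move slowly through starved cells seem to prove a general export defect. They don't, if each is freed from the same tether by biotin. Starvation may be slowing their release, which would delay all three even with normal transport.

Likewise, two antibody-based maps of a transcription factor's binding can omit the same occupied sites near gene starts, possibly because other machinery obstructs capture there. Direct targets then get labelled indirect. In both cases, the confirmation inherits the original weakness.

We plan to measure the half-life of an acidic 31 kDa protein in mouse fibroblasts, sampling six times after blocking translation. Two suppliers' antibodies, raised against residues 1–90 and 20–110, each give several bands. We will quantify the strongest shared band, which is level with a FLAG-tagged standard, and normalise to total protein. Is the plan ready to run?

The band's credentials are less independent than they look. Tests with a common weak point can fail together, so their agreement earns too much trust.

| Part | Export | Binding maps | Blot |
|---|---|---|---|
| Repeated test | More cargoes | Second map | Second antibody |
| Common element | Tether | Capture method | Residues 20–90 |
| Possible error | False slowing | Missed sites | Another protein's half-life |

The blot adds a complication of its own: tags can slow migration more than their mass predicts. Changing antibodies therefore won't repair the size reference.

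The plan isn't ready. Overlapping antibodies can probably share a strong off-target, which a tagged standard may happen to match, while the real protein runs fainter and lower. Add an antibody against the C-terminus, and run tagged, untagged and empty-vector transfections side by side. Then probe equally loaded parental and verified knockdown lysates with all three antibodies, judging each candidate separately. Time the decay of the band that weakens with all three and migrates consistently with the untagged product.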